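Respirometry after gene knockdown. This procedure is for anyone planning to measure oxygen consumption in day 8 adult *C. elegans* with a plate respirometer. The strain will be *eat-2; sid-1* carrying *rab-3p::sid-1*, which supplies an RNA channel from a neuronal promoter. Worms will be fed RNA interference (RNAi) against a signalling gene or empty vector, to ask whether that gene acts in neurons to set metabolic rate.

1. Test the gut first. This transgene makes the intestine of *eat-2; sid-1* worms respond to RNAi, and the respirometer sums oxygen use from all tissues.
2. Put hatchlings on intestinal *elt-2* RNAi and on empty vector. Include the assay strain, its unrescued parent and an RNAi-competent strain, so that growth reveals what the transgene adds.
3. Read the controls. An unaffected competent strain means the RNAi needs fixing, while a stunted parent means the background needs replacing.
4. If the assay strain is stunted and the parent is not, change strains or abandon the neuron-only claim, because knockdown reaches the gut.
5. If it passes, try measuring fluorescent gut reporter silencing on day 8, because larval growth may miss later leakage. Use the parent and age-matched autofluorescence controls. Extra silencing indicates leakage. Accept equality only with measurable signal remaining, since the parent silences gut green fluorescent protein itself.
6. Record any respiratory change as arising from knockdown in neurons, intestine or both until the gut is excluded.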